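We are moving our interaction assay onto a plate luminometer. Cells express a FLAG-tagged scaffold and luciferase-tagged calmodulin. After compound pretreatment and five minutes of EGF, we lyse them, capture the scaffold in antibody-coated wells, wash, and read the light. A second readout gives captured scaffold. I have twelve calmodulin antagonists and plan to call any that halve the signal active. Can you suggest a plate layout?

Give half the plate to unstimulated cells, and drop the one-sided cutoff. An active compound may make wells brighter. With KSR1 as the scaffold, EGF swiftly ejects calmodulin, and CGS9343B holds binding at its otherwise unchanged resting level. Differences like this can survive lysis and antibody capture, so your rule could discard a working antagonist. The precedent is just one compound in cells with excess KSR1, so check your own pair.

Start by comparing 1 mM calcium with 1 mM EGTA in the lysis and wash buffers. Then, most importantly, read EGF alone at 0, 1, 5 and 10 minutes and pick a time after the change finishes.

Give vehicle and every compound paired resting and EGF wells, on three independent days. Subtract background, divide light by captured scaffold, and normalize to resting vehicle. Report both the resting value and EGF minus resting. If vehicle changes by about −1, compounds near 0 with normal baselines are candidate release blockers. Low baselines suggest disruption instead. Check hits for toxicity, altered expression, luciferase interference and impaired receptor activation.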